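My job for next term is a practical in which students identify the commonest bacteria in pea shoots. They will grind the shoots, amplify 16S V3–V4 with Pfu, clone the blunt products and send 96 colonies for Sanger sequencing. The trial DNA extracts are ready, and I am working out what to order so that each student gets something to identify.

Ordinary primers would fill our plates with chloroplast clones. I want the reverse primer's final base to match bacteria but mismatch pea chloroplast, if the alignment allows. Pfu would probably chew that base off, undoing the selection. A phosphorothioate bond between the last two bases protects against Phusion, so I will order both and keep blunt cloning. Non-proofreading Taq with TA cloning would also do.

This behaviour is not consistent across labs, so I will first sequence trial clones from both primer versions. Even with chloroplast gone, many could be mitochondrial.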